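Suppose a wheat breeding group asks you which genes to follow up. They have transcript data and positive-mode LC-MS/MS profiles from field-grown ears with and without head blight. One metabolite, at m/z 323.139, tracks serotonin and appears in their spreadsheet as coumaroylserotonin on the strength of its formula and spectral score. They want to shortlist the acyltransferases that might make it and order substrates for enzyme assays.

You might reach straight for coumaroyl-CoA and serotonin. But notice that this order assumes you know which half of the product holds each oxygen. A formula cannot tell you that, and a similarity score can stay respectable when one decisive peak differs. In beer made from Fusarium culmorum-infected barley malt, this very mass can rise with serotonin and look broadly like coumaroylserotonin while being a cinnamoyl compound.

So before discussing genes, find the acyl ion in the wheat spectrum and take it away from 323.139. Coumaroyl at 147.044 leaves 176.095, which fits serotonin. Caffeoyl at 163.039 leaves 160.100, which fits tryptamine. Cinnamoyl at 131.049 leaves 192.090, an amine with one more oxygen than serotonin. Then add authentic coumaroylserotonin to the extract, because beer cannot tell us what wheat contains.

If the peaks merge and the acyl ions agree, order your substrates. If they separate and the wheat gives cinnamoyl, your planned assay would pursue the wrong product. You should then consider cinnamoyl transfer and an oxygenation step, both as hypotheses, because these fragments do not establish the amine's structure.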